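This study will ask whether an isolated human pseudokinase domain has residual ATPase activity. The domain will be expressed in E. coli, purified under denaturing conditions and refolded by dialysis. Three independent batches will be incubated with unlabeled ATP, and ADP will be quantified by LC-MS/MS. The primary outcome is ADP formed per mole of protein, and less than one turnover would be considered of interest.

Every batch will be incubated and extracted both with and without ATP, alongside ATP-only blanks. Those blanks measure spontaneous hydrolysis but omit anything accompanying the protein. Nucleotide traces without added ATP are established for refolded Synechocystis PspA, and whether this domain shows them remains to be determined.

**Batch screening.** Buffer and two amounts of untreated protein will be extracted in replicate with fresh reagents, then injected after a clean solvent blank and before standards or reactions. The extracts will then receive trace spikes. Undetected spikes will require a more sensitive repeat. Protein-dependent signal above the blanks will be assigned to the preparation, with no inference about its origin. Batches without signal will need no correction.

**Contamination.** Further buffer blanks will be interspersed with reactions during extraction and injection. Any signal in buffer or solvent will trigger decontamination and a rerun.

**Calculation.** ADP in the ATP-only blank will be deducted from each reaction, and the remainder divided by moles of protein. Where a batch's own ADP could affect the outcome, the first correction attempted will be to deduct its untreated value per mole. Results will be reported as net ADP gained.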